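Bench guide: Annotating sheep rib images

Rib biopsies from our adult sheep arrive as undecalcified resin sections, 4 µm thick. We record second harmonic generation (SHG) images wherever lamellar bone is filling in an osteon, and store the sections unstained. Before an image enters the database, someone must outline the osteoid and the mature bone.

1. Set the gain on deep osteoid. Expect it to outshine mature bone despite having far fewer fibrils, possibly because mineral dampens SHG.
2. Collect a backscattered electron image of the identical section, because adjacent cuts differ too much.
3. Align on osteocyte lacunae, since backscatter can miss the osteoid edge.
4. Label fully mineralized tissue as bone and the bordering mineral-poor SHG band provisionally as deep osteoid. Equating brightness with maturity would swap them.
5. Confirm which is brighter in each animal, because supporting evidence remains limited.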